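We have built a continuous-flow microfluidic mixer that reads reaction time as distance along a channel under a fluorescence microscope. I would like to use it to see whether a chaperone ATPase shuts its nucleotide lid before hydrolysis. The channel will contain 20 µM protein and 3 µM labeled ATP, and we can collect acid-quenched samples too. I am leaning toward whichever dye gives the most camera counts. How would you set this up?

Start by measuring how tightly your chaperone binds the ADP form of each dye conjugate, and favor a Kd of about 2 µM or less. Obtain kon from the concentration dependence of binding and koff from displacement by unlabeled ADP, then divide koff by kon. The share of product remaining bound is approximately [E]/([E] + Kd), which would then exceed 90%.

Reading time as distance leaves the underlying difficulty intact. If lid closure triggers quick cleavage and the product drifts off, brightening and dimming occupy the same stretch of channel. Even a brilliant dye can then give a level profile.

Next, confirm that the favored triphosphate is hydrolyzed and binds several times faster than the step you seek. Flow its diphosphate with protein separately, and check that both runs reach the same downstream intensity.

Should your quenched samples show cleavage keeping pace with a gradual brightening, the order remains undecided. Run ATPγS carrying that dye and verify that it exits uncleaved. Continued gradual brightening supports a change ahead of hydrolysis. If no product is retained well, include dissociation in your fit.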